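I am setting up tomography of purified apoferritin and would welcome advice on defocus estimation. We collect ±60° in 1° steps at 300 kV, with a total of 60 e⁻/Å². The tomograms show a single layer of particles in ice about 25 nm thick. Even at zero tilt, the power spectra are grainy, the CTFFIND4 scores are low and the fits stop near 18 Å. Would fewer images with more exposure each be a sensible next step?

Yes, try more dose per image. That remedy disappoints in milled cell lamellae, where between about 1 and 9 e⁻/Å² it lifts the score while fitted resolution stays tied to thickness, probably through the spread of defocus across the slab. Your ice is only 25 nm deep, far too little to erase rings at 18 Å. With 121 images at about 0.5 e⁻/Å² each, shot noise is the natural suspect.

Move to 3° steps. The image count is 120/3 + 1 = 41, so your present total gives about 1.5 e⁻/Å² per image. If your averaging can tolerate a total near 120 e⁻/Å², you can have about 3 e⁻/Å² per image.

Before committing the session, record untilted images of fresh, similar holes at 0.5, 1.5 and 3 e⁻/Å², holding defocus and fitting settings constant. Note both score and fitted resolution, and check that the model follows visible rings further out. Use the lowest exposure that gives the fits you need. There is no reason to make thinner grids.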